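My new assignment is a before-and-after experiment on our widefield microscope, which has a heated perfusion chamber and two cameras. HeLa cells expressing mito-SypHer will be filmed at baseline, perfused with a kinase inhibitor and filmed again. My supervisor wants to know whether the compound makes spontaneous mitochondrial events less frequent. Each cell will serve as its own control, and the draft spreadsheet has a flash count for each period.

Pairing takes care of differences between cells, but I still have to ask what a lost flash means. Each flash is a pH response to a transient depolarization. A drug, like a knockout, could suppress that response while the depolarizations carry on or even accelerate.

So the second camera goes to TMRM, starting at 4 nM in both perfusates. I'll expose both channels together at least every second at 37°C. I'll pick out abrupt, reversible TMRM dips first, then ask whether SypHer rises above noise at that location within about one frame of onset.

The spreadsheet needs two columns per period: dips per minute, and the fraction of dips with a flash. A fall in the first suggests less initiation, while a fall in the second suggests a weakened pH response. I'll include vehicle runs and monitor health, since early apoptotic stress also lowers that fraction.

This relationship hasn't held consistently across labs. Before using any compound, I'll check that around 90% or more of baseline dips flash on our rig.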